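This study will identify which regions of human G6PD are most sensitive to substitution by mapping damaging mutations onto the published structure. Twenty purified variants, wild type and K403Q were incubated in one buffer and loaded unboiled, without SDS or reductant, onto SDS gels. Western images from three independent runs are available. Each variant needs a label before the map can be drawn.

Labels will rest on excess slow dimer. Equating dimer retention with health could invert the map, because functional enzyme is about seven-tenths monomer on partially native gels, whereas loss of structural NADP+ binding leaves a persistent, poorly active dimer of lower mobility.

The analyst will integrate four bands per lane: monomer and the top, middle and bottom dimers near 116 kDa. Each background-corrected value will be divided by the four-band total, without pooling dimers. One-way ANOVA with Dunnett's test will compare each fraction with wild type.

Variants with raised top dimer and lowered monomer will be labeled "suspected defect." They will be mapped as damaging after activity assays and size-exclusion chromatography agree and a denaturing gel abolishes the shift. Distance from the NADP+ site will not exclude them, as remote substitutions can give this pattern. Normal-looking variants will remain "unresolved" pending specific activity and thermostability.

Because reports from other laboratories are inconsistent, the analyst must first verify that K403Q shows more top dimer than wild type in these images.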